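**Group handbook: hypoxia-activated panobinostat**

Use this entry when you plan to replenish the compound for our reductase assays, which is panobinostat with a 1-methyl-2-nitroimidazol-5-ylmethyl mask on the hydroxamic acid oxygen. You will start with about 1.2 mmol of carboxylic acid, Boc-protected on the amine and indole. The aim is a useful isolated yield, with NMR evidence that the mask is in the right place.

The natural first attempt is to make the masked alkoxyamine and couple it, as one would for nitrobenzyl. That may fail here, because hands-on experience shows the nitroimidazole alkoxyamine to be unstable. The essential decision is to **make the hydroxamic acid first and attach the mask second**. The two routes have not been tested side by side, but this one works on our scaffold and never involves the troublesome reagent.

1. Check that both Boc groups are present. Free amine and indole nitrogens could compete for the alkylator later.
2. Stir the acid with 1.5 equivalents of carbonyldiimidazole in dry THF at room temperature for 4 hours. This activates the carboxyl group, and water would undo the activation.
3. Add 2.0 equivalents of hydroxylamine hydrochloride, stir for 19 hours, and isolate the hydroxamic acid. Expect about 50–75%. This extra step is the price of bypassing the alkoxyamine.
4. Dissolve 0.57 mmol in 1.5 mL of dry DMF under inert gas and cool to −5 °C. Add 1.5 equivalents of sodium hydride and wait 10–20 minutes to form the anion, letting the hydrogen vent. Keep to this scale and never apply heat, because sodium hydride and DMF can enter thermal runaway.
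5. Add 1.1 equivalents of the chloromethyl nitroimidazole, which delivers the mask. Wear gloves and work in the hood, since it is a hazardous alkylating agent.
6. Remove the cold bath and stir at room temperature for 18 hours to let the substitution proceed. Cool, quench cautiously to destroy leftover hydride, and purify. The O-alkyl product comes in about 70–85% yield.
7. Find the oxygen-bound methylene in the carbon NMR spectrum. Unlike coupling, alkylation does not itself guarantee the site of attachment.
8. Once that assignment is secure, remove the Boc groups and purify the prodrug for the assay stock.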